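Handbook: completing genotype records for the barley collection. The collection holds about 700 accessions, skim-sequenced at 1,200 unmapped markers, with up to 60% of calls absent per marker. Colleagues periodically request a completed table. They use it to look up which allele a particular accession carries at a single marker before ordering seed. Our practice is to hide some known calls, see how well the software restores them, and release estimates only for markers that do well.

Poor recovery of hidden calls can mislead when a table feeds genomic prediction. Such models pool information over many markers, so an imputer that restores single calls badly may still improve trait predictions. Here, users read one cell at a time and nothing is pooled. Recovery is exactly what matters, and the usual check is the right one.

1. Agree on an acceptable error rate with the requester. The cost of ordering the wrong seed should set the threshold before anyone sees results.

2. Hide a small random share of observed calls, such as 5%, and save the true values. Hiding too many would make the test harder than the real job.

3. Run each candidate imputer, such as random forest or nearest neighbors, on the same masked table. Include all accessions, because relatives help to recover each other's genotypes.

4. Repeat with fresh masks. Rare alleles appear too seldom in one mask to give a stable score.

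5. For each marker, compute R² = 1 − sum((true − imputed)²)/sum((true − mean)²). A value near zero means the software does no better than the marker average. Also count wrong calls for each allele, since always guessing the common one can look accurate overall.

6. Choose the imputer with the best recovery and run it on the unmasked table, so that it uses every real call.

7. Release estimates only for markers that meet the threshold, and leave other gaps blank. Expect more failures where alleles are rare or no other marker is strongly correlated. A blank is more useful to these readers than an unsupported guess.

8. Label every estimated cell and attach its marker's score. Recommend a direct assay before costly work, because even a well-recovered marker will have some wrong calls.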